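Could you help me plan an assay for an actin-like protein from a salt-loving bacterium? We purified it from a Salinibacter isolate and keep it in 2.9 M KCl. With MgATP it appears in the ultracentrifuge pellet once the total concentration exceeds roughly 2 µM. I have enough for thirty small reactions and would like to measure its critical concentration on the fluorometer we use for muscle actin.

Most people would add ATP and watch right-angle scattering for a few minutes. That could mislead you, because a halophilic actin can pellet yet scatter undetectably for hours unless a crowding agent is present. The evidence comes from one haloarchaeal protein, so test whether yours behaves similarly.

Starting from nucleotide-free protein, try your highest concentration with 3 mM MgATP, both with and without 17.6% PEG 8000. Run ADP and protein-free tubes alongside. Keep track of final KCl and look for crystals, since PEG can reduce its solubility. Adjust PEG until ATP gives a clear signal and ADP stays near background. Leave it out if ATP alone suffices.

Next, incubate a series from about 0.4 to 8 µM for three hours at 37 °C, with several points below 2 µM. Read at 90° and 315 nm, rereading later to confirm a plateau. Subtract matched blanks and fit intensity as I = b + m·max(0, C − Cc), where C is total protein and Cc is the critical concentration. Crowding can shift Cc, so report it beside your PEG-free pelleting value, calling both apparent.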